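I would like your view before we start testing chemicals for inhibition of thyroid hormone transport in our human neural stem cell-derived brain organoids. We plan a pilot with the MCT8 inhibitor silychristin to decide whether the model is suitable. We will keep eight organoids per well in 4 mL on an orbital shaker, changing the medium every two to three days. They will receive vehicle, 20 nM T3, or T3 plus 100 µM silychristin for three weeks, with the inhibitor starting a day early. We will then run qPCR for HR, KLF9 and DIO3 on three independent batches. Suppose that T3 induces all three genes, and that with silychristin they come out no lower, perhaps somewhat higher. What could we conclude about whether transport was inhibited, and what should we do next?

It would be tempting to say that transport wasn't inhibited, but these genes report nuclear T3 action after three weeks, which is several steps removed from uptake rate.

Could we simply have used too little inhibitor? That seems unlikely, since silychristin inhibits MCT8 at submicromolar concentrations and we are pretreating and replenishing at 100 µM, although penetration into the core isn't guaranteed. An unresponsive model is ruled out by the induction with T3.

Could MCT8 be blocked without expression falling? Quite easily. Intracellular T3 reflects entry, efflux and degradation, and MCT8 carries hormone both ways. If T3 still enters through other carriers, such as LAT1 or LAT2, cells could fill more slowly yet reach a similar level, or a higher one if efflux suffers more. DIO3 would further buffer differences by degrading more hormone as T3 rises. And 20 nM may be near saturation for these genes, depending on protein binding in the medium, so even a real fall could be invisible.

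We also have eight organoids drawing on the same medium for days. If they deplete T3 appreciably, slowing uptake and degradation could leave more available at harvest. Finally, three weeks at 100 µM risks changing cell composition or transcription independently of MCT8. None of these explanations is established, and a small rise across three batches could be noise.

We could therefore conclude that the organoids respond to T3, but neither that transport was inhibited nor that it wasn't. This endpoint would have failed to detect our reference inhibitor, while the model might still be suitable.

Next, we should measure initial uptake directly, before screening anything. We would give previously untreated organoids about 1 nM labeled T3, with vehicle or a brief pretreatment across roughly 0.1 to 100 µM silychristin, and sample over the first 5 to 60 minutes. We should use rapid cold washes with a time-zero blank to account for surface binding.

I'd expect partial, concentration-dependent inhibition, though with only moderate confidence, because we don't yet know how much uptake in these organoids depends on MCT8.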